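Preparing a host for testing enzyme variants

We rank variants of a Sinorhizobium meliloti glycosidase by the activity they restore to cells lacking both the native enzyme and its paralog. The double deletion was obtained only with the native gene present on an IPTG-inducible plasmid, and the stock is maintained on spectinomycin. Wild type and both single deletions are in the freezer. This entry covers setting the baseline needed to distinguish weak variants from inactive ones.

Try to make a plasmid-free host first. Omitting IPTG can leave enough native enzyme to mask a weak variant, and spectinomycin and plasmid burden can move the baseline in either direction. The difficult construction may reflect only recombination bias or a mild growth cost.

1. Freeze the current stock, because you will need it as a reference and a fallback.
2. Grow several independent cultures in TY without spectinomycin or IPTG, alongside wild type carrying the same plasmid. Dilute 1:1,000, about ten generations, daily or once regrown, for several days. The control shows how easily the plasmid is normally lost.
3. Isolate colonies at every transfer and replica plate with and without spectinomycin. Save the earliest sensitive clones, which have had the least time to accumulate mutations.
4. Check both deletions and plasmid loss by PCR. Include primers internal to the supplied gene, since drug sensitivity does not prove that gene is gone.
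5. Sequence the parent, the stock and the cured clones. Changes that arose during construction are inherited by every clone, so comparing clones alone misses them.
6. For any additional mutation, supply the intact gene, verify expression and measure growth. Poorer growth suggests suppression, while no change argues against a loss-of-function suppressor. Disrupt that gene alone in the parent to see whether it affects glycosidase activity. Record the complete genotype.
7. Measure activity and growth beside plasmid-free wild type and single deletions, without drug or inducer. This establishes the true baseline.
8. Introduce variants into the verified host, comparing each with identically handled empty-vector and native-gene controls so that vector effects are matched.

If the mutant keeps a plasmid that the control readily loses, or cured clones are very sick or suppressor-dependent, use IPTG withdrawal. Quantify residual enzyme and label the host as depleted.

Support for this approach is limited to one gene pair, without a direct comparison against depletion, so establish viability for every new host.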